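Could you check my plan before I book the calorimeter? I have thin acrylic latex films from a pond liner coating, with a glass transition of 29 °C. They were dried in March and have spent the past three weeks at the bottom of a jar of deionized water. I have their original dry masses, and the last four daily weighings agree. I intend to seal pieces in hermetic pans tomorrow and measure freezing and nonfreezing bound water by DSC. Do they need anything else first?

No, go ahead tomorrow. Bound water reads low when dry film first meets water in the pan, probably because penetration takes days. Your films have had three weeks underwater and their masses are steady, so that concern does not apply.

Weigh and seal each wet piece. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then integrate the next cooling scan. Total water minus free water, which freezes near −20 °C, gives total bound water. Subtract the portion freezing around −40 to −50 °C to obtain nonfreezing water.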